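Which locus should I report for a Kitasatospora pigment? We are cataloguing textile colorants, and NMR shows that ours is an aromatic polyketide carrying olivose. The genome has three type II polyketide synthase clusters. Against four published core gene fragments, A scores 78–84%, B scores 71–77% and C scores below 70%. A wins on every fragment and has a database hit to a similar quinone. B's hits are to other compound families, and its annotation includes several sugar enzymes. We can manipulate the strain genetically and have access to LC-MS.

Reporting A now could give the pigment to the wrong cluster, as could assuming that A builds the backbone while B supplies the sugar. Moderate core identity mostly reflects ancestry. The producer can lose every comparison and lack the hit to a structural relative, so use those scores only as a shortlist.

1. List the enzymes needed for olivose, including the sugar 4,6-dehydratase, 2,3-dehydratase and ketoreductases. Search the whole genome by tblastn with characterized proteins, such as those of the urdamycin pathway. Look for a complete set in one place, near a glycosyltransferase, and give scattered weak hits little weight.

2. If B holds that set plus a ketosynthase, chain length factor and acyl carrier protein, provisionally assign the entire pigment to B. This is the decision that matters most. Invoke a second cluster only if a required function is missing or experiments demand it. If the candidates share the sugar genes and nothing else separates them, report the origin as unresolved.

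3. Compare transcripts or proteins from all three clusters in producing and nonproducing cultures. For silent clusters, overexpress SARP family activators in several media, alongside an empty-vector control.

4. Inactivate the ketosynthase or chain length factor of the cluster that tracks production. Confirm that the pigment disappears and that complementation restores it.

5. Express the entire cluster in another host, with and without the activator. An empty extract may only mean that the cluster is silent, so it does not show that a partner is needed.

Throughout, also track mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. Their genes can lie elsewhere, so leave this modification out of step 1.

This approach rests on little evidence, and other labs' results are mixed. It does not favor weaker matches in general, so let your knockout and complementation decide.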